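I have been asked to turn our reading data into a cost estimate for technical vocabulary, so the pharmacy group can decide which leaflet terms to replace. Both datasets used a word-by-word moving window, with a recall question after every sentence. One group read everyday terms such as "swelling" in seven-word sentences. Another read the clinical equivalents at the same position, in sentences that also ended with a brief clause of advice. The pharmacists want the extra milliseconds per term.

The natural first move is to subtract the group means at the term, since the advice comes afterward. But lengthening sentences can make even earlier, unchanged words about a quarter faster, despite constant recall testing. That could make difficult jargon look harmless.

I need both vocabularies in frames of equal total length, with readers randomly assigned. I will collect those data, compare log reading times at the term, and only then rank replacements. The evidence for that quarter is too thin for me to use it as a correction factor.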